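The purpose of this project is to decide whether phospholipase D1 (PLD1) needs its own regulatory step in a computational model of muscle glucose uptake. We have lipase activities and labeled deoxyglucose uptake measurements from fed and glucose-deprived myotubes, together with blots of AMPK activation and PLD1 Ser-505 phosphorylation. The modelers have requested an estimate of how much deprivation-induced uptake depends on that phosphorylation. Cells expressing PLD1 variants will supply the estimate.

**Rationale.** The estimate depends chiefly on using a variant that loses the site while remaining a normal lipase at rest. The conventional S505A reportedly lacks basal activity. It would measure the cost of losing PLD1 function altogether and could inflate the model's regulatory term. We will use S505Q, which prevents phosphorylation while sparing basal activity. Support for this preference is limited and its mechanism is unknown, so we will verify it in our myotubes.

**Step 1: Measure resting function.** Fed cells will receive S505Q, S505A, wild type or empty vector, with construct expression matched. Each mutant's retained lipase activity will be (mutant − vector)/(wild type − vector). If endogenous enzyme supplies most of the signal, we will knock it down and express resistant constructs.

**Step 2: Lock the choice.** Before deprivation data are opened, the variant must score near one, judged against variation among replicates. Values near zero disqualify it. If no variant passes, or resting activity proves to require the phosphate, we will supply no estimate from these mutants. Any untested site later added to the model will receive both substitutions and the same assessment, without preference for side-chain similarity.

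**Step 3: Apply the stimulus.** We will measure lipase activity and uptake in fed and deprived cells, reporting absolute rates and fold changes. AMPK activation must persist, and phosphorylation of the variant must fall.

**Step 4: Check the interpretation.** Catalytically inactive PLD1 will show how uptake behaves after complete loss of function. The selected variant should resemble wild type in fed cells. S505E will be included as a possible phosphorylation mimic, for which high activity regardless of glucose would add support.

**Step 5: Deliver the estimate.** Provided baselines agree, we will subtract the variant's rise in uptake from the wild-type rise and give the modelers that difference with its uncertainty.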